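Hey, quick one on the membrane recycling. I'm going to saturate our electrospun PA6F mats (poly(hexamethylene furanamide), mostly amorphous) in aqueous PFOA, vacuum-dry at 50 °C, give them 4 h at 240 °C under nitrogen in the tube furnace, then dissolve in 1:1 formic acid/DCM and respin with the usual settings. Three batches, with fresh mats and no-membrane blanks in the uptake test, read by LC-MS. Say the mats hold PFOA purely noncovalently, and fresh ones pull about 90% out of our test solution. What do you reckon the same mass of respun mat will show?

If respun mats underperformed while fresh mats and blanks behaved normally, the furnace would be the first suspect, since neither control experiences it. Chain scission could lower solution viscosity and give beads instead of fibres. However, substantial decomposition of such polyamides generally needs roughly 350 °C or more. Vacuum drying and nitrogen limit hydrolysis and oxidation, and acid cleavage by PFOA should be limited as it evaporates. Four hours at 240 °C may shift molecular weight modestly, but probably too little to spoil spinning. The mostly amorphous fibres will soften and fuse, but dissolving and respinning erases that change.

The other unseen possibility is PFOA surviving in the fused polymer and occupying sites or leaching during the test. Yet PFOA boils near 190 °C, is held noncovalently, and has hours to escape into flowing nitrogen from a thin layer far above its glass transition. An appreciable share of the load would have to remain, which is unlikely.

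The same mass of respun mat should therefore remove about as much PFOA as fresh material, roughly 85–90%, with any small shortfall most likely reflecting fibre diameter or slight thermal ageing. Heating frees the binding sites, and respinning restores the accessible surface.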